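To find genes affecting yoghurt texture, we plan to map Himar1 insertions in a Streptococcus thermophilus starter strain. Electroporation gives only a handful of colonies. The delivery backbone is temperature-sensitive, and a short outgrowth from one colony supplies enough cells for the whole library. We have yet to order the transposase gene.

Try hyperactive C9 first, because this plasmid only has to last through a brief expansion.

1. Build with C9 (Q131R plus E137K), since a needlessly weak enzyme costs insertions.
2. Grow transformants under selection beside an empty-vector control for the full production period. Leaky transposition can cause compounding losses, and tolerance varies by host.
3. If growth holds, make the library and count unique chromosomal junctions.
4. If transformants fail or dwindle, use E137K alone under promoter and riboswitch control. Inducing more cells offsets lower activity only when the strain survives.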